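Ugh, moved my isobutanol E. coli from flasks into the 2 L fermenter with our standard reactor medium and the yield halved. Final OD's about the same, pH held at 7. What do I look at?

My first suspect is isobutanol leaving in the exhaust, since sparging strips it far faster than shaking in a capped flask. I'd check in this order:

1. Measure stripping. Run cell-free medium with a known isobutanol concentration overnight at your usual temperature, airflow and stirring. If the loss could explain the gap over a full run, cut the air to 0.1 to 0.2 vvm after induction, chill the condenser to about 4°C, and count what collects in two ice-cold water traps.
2. Look at oxygen. Flasks often become oxygen limited, which spares pyruvate and reducing power for your pathway. Try growing at 30% dissolved oxygen, then dropping below about 5% after induction. If lactate or ethanol climbs, you've gone too far.
3. Compare the media. Run both in capped flasks from one seed, with identical induction. If the reactor medium halves the yield there too, restore what differs, starting with any yeast extract, thiamine and the glucose level.

The stripping test and flask comparison can run together, and if both come back clean, oxygen is the best bet. Check any saved supernatants for residual glucose and acetate too, as high acetate would argue for a slower glucose feed.

If you need product meanwhile, use the flask medium in the fermenter and switch to headspace aeration after induction.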